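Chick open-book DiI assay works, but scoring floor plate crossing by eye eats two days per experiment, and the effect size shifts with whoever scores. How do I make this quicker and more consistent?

I'd replace the judgment calls with a Fiji macro run on blinded images. Scorers usually disagree about where the floor plate ends and what counts as stalled, so define those once.

Acquire stacks with fixed settings and no saturation in the axons, plus a transmitted light image. Have the macro shuffle and rename files, then ask the scorer to mark both floor plate borders without seeing the DiI. It can then measure background-subtracted signal on a sum projection in boxes about 50 µm wide, just before entry and just after exit. Exit divided by entry gives a crossing index that corrects for injection size. For turning, use rostral signal divided by rostral plus caudal.

Set exclusions beforehand, such as dye touching the floor plate, and keep stage, injection position and diffusion time constant. Average sites within each embryo, since the embryo is your n.

Validate on about 30 old images, including controls and a known phenotype, with two people running it independently. Expect roughly a minute per image.

If bright bundles make intensity unreliable, keep the blinding and score each site yes or no for stalling (say, over half the axons failing to exit) against reference images. Have a second person rescore a fifth, aiming for kappa above 0.7.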